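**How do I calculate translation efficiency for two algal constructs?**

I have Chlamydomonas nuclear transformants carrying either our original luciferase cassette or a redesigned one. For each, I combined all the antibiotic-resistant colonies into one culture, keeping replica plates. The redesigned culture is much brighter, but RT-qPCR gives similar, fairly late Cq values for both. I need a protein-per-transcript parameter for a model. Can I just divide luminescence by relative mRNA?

**Best answer:** Hold off, because your denominator may be mostly background. The proportion of transformants that express can be under 5% or as high as about 80%, and it is frequently a minority. Silent cells can dilute the transcript until different constructs look alike by RT-qPCR, while luciferase still tells them apart. Your division would then credit translation with a difference in RNA abundance.

Pick about 160 colonies at random per construct from your replicas. Measure luminescence, subtract the untransformed parent's reading and normalize to chlorophyll fluorescence. If positives are scarce, grow the five strongest of each separately and confirm that they still express. Then measure activity and DNase-treated RNA from the same cultures. Calculate relative mRNA as 2^(−ΔΔCq), normalizing first to a reference gene and then to the original cassette.

The resulting activity per transcript applies only to top expressers and omits clones making RNA without working enzyme. Give the fraction expressing and your bulk luminescence beside it.

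This explanation has not been tested directly, and not every lab sees the problem. Check it by comparing your late Cq values with parental and no-reverse-transcriptase controls.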